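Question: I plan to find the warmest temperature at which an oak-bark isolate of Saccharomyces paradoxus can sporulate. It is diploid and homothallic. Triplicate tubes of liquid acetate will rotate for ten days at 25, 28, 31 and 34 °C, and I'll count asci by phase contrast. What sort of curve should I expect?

Best answer: You are locating a biological boundary using a single culture procedure. Wherever that is done, the point of failure describes organism and procedure together, and another procedure may move it.

Your curve will probably fall at the warm end, but it could fall earlier than the isolate's abilities require. Both SK1 S. cerevisiae at 37 °C and S. uvarum at 30 °C can nearly fail in liquid yet sporulate well on agar. Nobody knows why, and for S. paradoxus this is only a suspicion.

To settle it, add plates at every temperature. Grow three colonies overnight in 5 mL YPD each, resuspend each pellet in 450 µL water, and spread 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. After ten days, count at least 200 cells twice, listing tetrads separately. If plates yield tetrads where tubes don't, the tubes have underestimated the limit.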